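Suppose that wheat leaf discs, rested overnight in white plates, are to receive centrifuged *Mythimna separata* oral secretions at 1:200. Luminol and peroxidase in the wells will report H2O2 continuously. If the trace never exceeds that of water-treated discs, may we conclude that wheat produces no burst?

Notice that a raw mixture shares a vessel with the detection chemistry. Its incidental components may weaken the signal in ways that clean controls cannot reveal. Analysts measuring alcohol markers in newborn stool likewise meet interferences that never appear with pure standards.

Here the secretion might darken the treated wells, turning a real burst into a negative. Crude *M. loreyi* secretions can do just that with rice strips, suppressing luminol even at 1:500. A different insect and format need their own test.

In wells without tissue, compare the gain from 2 µM H2O2 in working-strength secretion and in water. If it is smaller in secretion, dialyze at 3.5 kDa rather than heating or diluting. Recheck recovery, try the retained fraction at 1:100, and record for several hours before judging the wheat.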